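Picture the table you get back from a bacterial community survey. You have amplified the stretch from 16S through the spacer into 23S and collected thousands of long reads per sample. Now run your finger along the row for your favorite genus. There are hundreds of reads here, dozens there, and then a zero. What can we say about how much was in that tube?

Organisms do not all become reads with equal efficiency, and with these amplicons some hardly become reads at all. A genus can be ten percent of the tube and score zero, even though it shows up in the next column.

So when you reach for the rule of three, put recovery in the denominator. The ceiling is three divided by the product of read count and relative recovery. If recovery might be almost nothing, the ceiling might be almost anything. Depth won't settle it, and neither will that neighboring column.

What do you do? Look among the discarded and unassigned reads. Then, above all, take the same DNA to different primers, say short-read 16S, with known positives and extraction blanks. If the genus stands clearly above the blanks, your zero was false. If it doesn't, use that assay's validated limit as a share of 16S copies. With no second assay, say "not detected" and offer no percentage.

Laboratories disagree on how much this happens, so run a mock community and see who goes missing.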